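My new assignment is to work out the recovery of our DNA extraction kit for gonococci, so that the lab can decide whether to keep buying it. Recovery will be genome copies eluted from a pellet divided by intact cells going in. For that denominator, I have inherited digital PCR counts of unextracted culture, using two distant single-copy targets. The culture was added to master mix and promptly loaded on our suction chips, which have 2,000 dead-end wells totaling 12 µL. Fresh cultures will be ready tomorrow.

Everything rests on the denominator, and those cells sat in master mix before they were partitioned. PCR reagents can lyse gonococci. Released DNA would have spread across wells, turning cells into single positives, and an undercounted input would make the kit look better than it is. Prompt loading only limited the exposure. I cannot simply correct the old numbers, since some free DNA is natural and long fragments can pass for cells.

I will therefore repeat the count and extraction on one fresh culture, confining the cells before any reagent reaches them. That way, lysis leaves both targets in the same well.

First I will confirm that a second addition does not displace the first on our chips. I will make up 8 µL of cell-free reaction mix with 5 µL of 2x master mix, and dilute the culture in fresh Graver-Wade to give about 0.1 cells per well. The suspension goes in alone, as 2.5 µL with roughly 250 colony-forming units. The mix goes in second, and oil follows immediately. Cycling starts with 10 minutes at 95°C.

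From the fractions negative for each target, qA and qB, and for both, q0, I get cells per well as ln[q0/(qA × qB)]. Multiplying by well count and dilution factor and dividing by the suspension volume in those wells gives the concentration. That concentration times the volume pelleted is my input. I should note in the report that a cell can carry several chromosome copies, so copies per cell is a yield rather than a true percentage recovered.

Before trusting it, I want plate counts across dilutions and a supernatant run (1,000 × g, 15 minutes). The supernatant should show few doubles and about the same singles as the suspension. Extra singles in the suspension would point to my handling. I do not know how far off rapid premixing really is, so one chip will be loaded the old way.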